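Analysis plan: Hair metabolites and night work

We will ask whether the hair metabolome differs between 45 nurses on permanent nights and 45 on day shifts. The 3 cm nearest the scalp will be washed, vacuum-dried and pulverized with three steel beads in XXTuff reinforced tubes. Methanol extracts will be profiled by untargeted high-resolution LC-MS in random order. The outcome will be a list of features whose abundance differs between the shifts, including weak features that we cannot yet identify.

Extraction. No solvent will be added to the milled hair until it has left the milling tube. Extracting in place would conserve powder, but it increases contamination, probably because methanol draws compounds from bead-scratched plastic. Real metabolites overlapping those contaminants could then fail the blank filter and never be tested.

We will pour each dry powder into a clean, tared Eppendorf tube, leaving the beads behind, and record its mass. The milling tube will be neither scraped nor rinsed into the sample. The weighed powder will receive 1 mL of methanol and be sonicated on ice for one hour. After centrifugation, the supernatant will be dried and redissolved in 100 µL of 1:1 acetonitrile and water.

Filtering. Since some background may persist, every batch will include hair-free blanks that undergo milling, a mock transfer and all later steps. Features below three times their blank intensity will be removed.

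Comparison. We will calculate normalized intensity as raw intensity divided by milligrams of powder transferred. Night and day staff will be compared on these values, with false discovery rate control.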